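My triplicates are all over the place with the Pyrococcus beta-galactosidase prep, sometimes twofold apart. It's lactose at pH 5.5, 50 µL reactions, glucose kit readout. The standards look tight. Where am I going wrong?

Assuming you run these hot, my first suspect is evaporation and uneven heating of the 50 µL reactions. Tight standards only vouch for the readout, unless they go through the incubation too.

1. Use capped PCR tubes in a thermocycler with a heated lid, then chill and spin before opening so that condensate rejoins the sample.
2. Small enzyme volumes are the next suspect. Dilute the prep so that you add 5 to 10 µL, or add it to a cold master mix and split that.
3. The prep may be aggregating, especially if it is a heated lysate, as leftover host proteins and sometimes the enzyme itself can precipitate at pH 5.5. Dilute some into hot reaction buffer for the length of an assay and look for haze. If it clouds, spin and use the supernatant once you have confirmed it keeps most of the activity. Otherwise, column purify from unheated lysate, keep the stock near neutral pH, and acidify only when assembling reactions.
4. Timing may vary. Move all tubes on and off the heat together, and stop them in ice water, since boiling will not reliably kill this enzyme. Read promptly, with a time-zero blank.

To separate these, incubate six tubes of glucose standard and six from one complete reaction mix, alongside six assembled as usual. Scattered standards mean evaporation, scatter confined to the usual tubes means enzyme delivery, and scatter in both enzyme sets suggests heating, timing or aggregation. If it persists, scale up to 200 µL in screw-cap tubes submerged to the neck in a water bath.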